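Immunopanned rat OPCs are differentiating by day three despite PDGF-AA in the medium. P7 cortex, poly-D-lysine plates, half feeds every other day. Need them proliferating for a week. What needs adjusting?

Most likely the PDGF is running out between feeds, provided your medium is free of T3. Half feeds at the normal concentration replace only half the dose, while consumption rises as the cells multiply. Use 20 ng/mL PDGF-AA, calculated for the whole well volume, and add 10 ng/mL on the days between feeds. Start a fresh aliquot stored with carrier BSA, since dilute or repeatedly thawed stocks lose activity.

Check the recipe today, though, because standard B-27 and NS21 contain T3, which promotes differentiation even with PDGF present. Use Sato medium without T3, T4 or serum, with 5 µg/mL insulin, 1 ng/mL NT-3, 10 ng/mL CNTF and about 10 µM forskolin. Seed around 2,000 to 5,000 cells per cm² and passage before they crowd.

You may also be starting with cells that are too mature, especially if you select on O4. Stain a coverslip a few hours after plating, and if many cells are already O1-positive, add another GalC depletion dish.

On the next prep, compare old and fresh PDGF, each with your current schedule and daily dosing, and score EdU and MBP on day three. If they still differentiate, add 10 ng/mL FGF2, which holds rat OPCs in cycle well. It also alters their behavior, so use it across all groups and wash it out before differentiation assays.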